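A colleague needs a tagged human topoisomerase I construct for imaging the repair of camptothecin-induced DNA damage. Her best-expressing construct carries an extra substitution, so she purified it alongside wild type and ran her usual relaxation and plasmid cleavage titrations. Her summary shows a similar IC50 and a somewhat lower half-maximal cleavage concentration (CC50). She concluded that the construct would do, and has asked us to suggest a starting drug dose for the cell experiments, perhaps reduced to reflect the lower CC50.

A dose scaled down from that CC50 could leave her with almost no damage to image, and she might mistake the weak signal for efficient repair. CC50 marks half of whatever maximum an enzyme reaches, even a tiny one. The normal IC50 offers no assurance, because a drug can stop relaxation while trapping few cleavage complexes. Her summary shows retained potency, but sensitivity is still undetermined.

Before choosing a dose, she should do the following.

1. Confirm that the preparations have comparable activity without drug, that enzyme and DNA concentrations were matched, and that both titrations reached saturation. A poorly active preparation could imitate resistance.
2. Return to the gels and measure nicked plasmid, since topoisomerase I cuts one strand. Use gels that resolve nicked from relaxed closed circles, and express the band as a percentage of input DNA without rescaling either curve.
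3. Fit cleavage = baseline + A × c^h/(CC50^h + c^h), where c is camptothecin concentration and h is the Hill slope. Give each enzyme its own drug-free baseline, so that A counts only the nicking added by the drug.
4. Calculate A(construct)/A(wild type) and its uncertainty across replicates. This is the deciding comparison. If A is small, she should distrust the CC50, whose error may exceed its value.

If height and potency are both preserved, she can start a cellular dose range around her usual wild-type dose. If the height has fallen markedly, say fivefold, the construct is probably resistant and she should correct the substitution. More drug cannot raise a saturated plateau. A smaller loss counts as a partial response, as there is no validated cutoff.

The evidence for this behaviour comes from a few bacterial enzymes, and its frequency in human variants is unknown. She should check the construct against wild type in otherwise identical cells, remembering that endogenous topoisomerase I could supply the damage and mask resistance.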